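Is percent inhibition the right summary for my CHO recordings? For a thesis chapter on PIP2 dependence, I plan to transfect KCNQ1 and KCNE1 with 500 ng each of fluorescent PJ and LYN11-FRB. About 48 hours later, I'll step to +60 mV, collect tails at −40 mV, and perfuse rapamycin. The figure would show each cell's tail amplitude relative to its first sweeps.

Only once you know what those first sweeps represent. Under your conditions, PJ and LYN11-FRB nearly silence KCNQ1/KCNE1 before rapamycin touches the cells. Calling that starting level 100% erases the loss from your figure. Reports from different labs are mixed, so measure it on your own rig.

Alongside your planned dishes, make some with catalytically dead PJ plus anchor, using the same 500 ng doses and 48 hours, and some with channel only. Patch on the basis of fluorescence. Above all, don't write off tiny currents as failed transfections, because you would be throwing away the strongest effects.

Take drug-free readings two minutes after going whole-cell. Convert the end-of-step and tail amplitudes to pA/pF, and plot the three groups together.

If active PJ matches dead PJ, go on to percent inhibition, with dead controls perfused on the same schedule. If it falls below, put the density plot first in your chapter and label percent inhibition as applying only to the current that was left.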